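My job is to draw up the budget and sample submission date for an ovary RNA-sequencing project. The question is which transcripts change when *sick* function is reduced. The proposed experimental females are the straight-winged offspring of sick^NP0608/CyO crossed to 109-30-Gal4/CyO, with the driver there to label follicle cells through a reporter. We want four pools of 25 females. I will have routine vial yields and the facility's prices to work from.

The date and cost both depend on getting 100 females. At one third straight-winged and half female, I would raise 600 adults, but first I need to know where the driver sits.

It sits in *sickie*, which is *sick* itself, and 109-30-Gal4 fails to complement the lethal sick^NP0608. My planning figure is therefore about zero. The failure is only briefly described, so a few flies might survive, but I cannot promise four libraries on that basis. A longer collection period doesn't give me a defensible date either.

The biological question can be approached without this genotype. RNAi against *sick*, restricted with temperature-sensitive Gal80, is workable, and I would put the same driver in the controls.

Before costing that version, I'll check whether its other chromosomes affect the driver's host gene, then count the offspring classes in a small cross and examine the flies we need. Their observed fraction will set the vial count, provided they are healthy.

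I'll propose the RNAi design and commit to a submission date once that count is in.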